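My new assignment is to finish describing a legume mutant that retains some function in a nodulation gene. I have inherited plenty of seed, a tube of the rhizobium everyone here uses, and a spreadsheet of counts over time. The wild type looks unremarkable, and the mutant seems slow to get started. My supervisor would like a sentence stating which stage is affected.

My first instinct is to repeat the counts, but every row came from that one tube. If it holds a second-rate partner, the mutant could look stalled at the outset when better bacteria would carry it far enough to show a later fault. Wild type might run on time either way. Repetition would only make me surer about this particular pair.

Above all, then, I need a highly compatible strain. If none is known, I will choose by wild-type shoot dry weight on low nitrogen. I will give the house strain and the chosen one to parallel sets of both genotypes at matching densities, including a null line if I can get it.

Around day 3, I will stain for GUS- or lacZ-marked bacteria and inspect curls and threads, which may be faulty even if primordia are prompt. Near days 4, 10 and 18, paced by the wild type, I will keep separate totals for primordia, white nodules and pink nodules. My key test is whether the gap between mutant and wild type differs from one inoculum to the other.

I must also sow enough for three later harvests. Week three is for acetylene reduction, as nanomoles of ethylene per milligram of nodule per hour. I will record the share of pink nodules so that a few good ones cannot mislead me. Week four is for sectioning pink nodules made with the compatible strain, because fixation can coexist with starch buildup, disordered symbiosomes or a shortage of uninfected cells. Week eight is for dry shoot weights.

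My sentence will credit the allele with whatever appears under both inocula in our conditions and label whatever shifts as strain-dependent. There is too little evidence to predict the shift in our plant. If I cannot obtain another strain, I will name ours, mention any known poor compatibility and leave the general stage unassigned.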